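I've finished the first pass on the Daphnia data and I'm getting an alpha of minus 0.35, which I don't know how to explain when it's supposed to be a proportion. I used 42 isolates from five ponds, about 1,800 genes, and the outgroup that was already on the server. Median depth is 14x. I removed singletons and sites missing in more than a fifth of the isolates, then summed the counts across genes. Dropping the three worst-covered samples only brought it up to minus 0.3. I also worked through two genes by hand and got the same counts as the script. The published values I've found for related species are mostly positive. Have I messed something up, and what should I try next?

Probably not. The estimator goes negative whenever the nonsynonymous-to-synonymous ratio is higher in polymorphism than in divergence. The usual cause is mildly harmful variants that segregate but rarely fix, and removing singletons from 42 isolates leaves plenty of them.

First, recalculate with minor allele frequency cutoffs of 5, 10, 15 and 20 percent. If alpha climbs, that is your likely explanation. Then use asymptotic MK on derived allele frequencies, or fit the distribution of fitness effects with Grapes or polyDFE, restoring reliable singletons for those models. Bootstrap over genes for an interval.

If it stays negative, look at the sampling. Daphnia ponds often contain repeated clones, and harmful variants can drift to high frequency locally. Run a PCA and relatedness check, keep one isolate per clone, set aside hybrids or obligate asexuals, and compare ponds with the pooled result.

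Next, confirm what that outgroup is and check its synonymous divergence. At only a percent or two, shared ancestral polymorphism distorts the estimate, while above roughly 20 percent, multiple hits need careful correction. Finally, drop genes with excess depth or heterozygosity, since collapsed paralogues create false polymorphism.

If alpha remains negative, report it as an excess of nonsynonymous polymorphism, which doesn't rule out adaptation. Check too whether those published values were corrected for harmful variants, as yours may not yet be comparable.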